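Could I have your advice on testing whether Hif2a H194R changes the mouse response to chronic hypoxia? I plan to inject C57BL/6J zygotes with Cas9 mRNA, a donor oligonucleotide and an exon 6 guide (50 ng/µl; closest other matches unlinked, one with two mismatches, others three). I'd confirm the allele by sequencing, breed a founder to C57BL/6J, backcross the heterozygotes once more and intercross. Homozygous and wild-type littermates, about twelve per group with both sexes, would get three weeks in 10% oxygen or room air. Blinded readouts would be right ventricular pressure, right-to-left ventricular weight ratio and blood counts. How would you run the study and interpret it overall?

Let's start inside the zygote. Cas9 is translated, cuts over hours and then decays, possibly after nicking or cutting a lookalike site, with the two-mismatch site the best candidate. Could that mutation masquerade as H194R? It would have to arise, reach the germline, affect our readouts and track with genotype. An unlinked mutation has about a one-in-four chance of reaching a given second-generation heterozygote, and any survivor then segregates independently of Hif2a in the intercross. Homozygous and wild-type littermates are equally likely to inherit it, so a false genotype effect is unlikely. Sequencing that site in the breeders is cheap reassurance.

Now let's be the mouse. In 10% oxygen, our breathing quickens and our lung vessels constrict within minutes. Erythropoietin rises within hours, and over weeks our blood thickens, our arteries muscularize and our right ventricle grows. Then someone carries us into room air for catheterization. Are we still in the state of interest? HIF-2α decays and acute constriction relaxes within minutes, but remodelling, hypertrophy and red cell mass take days to weeks to reverse. An hour's wait therefore preserves what we came to measure, with pressure reflecting the sustained component of the disease.

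So we run the study as planned. We keep chamber openings brief, standardize anaesthesia and time out of hypoxia, and alternate genotypes during measurement. We record pressure first, then collect blood and weigh the right ventricle against left ventricle plus septum. The key test is the genotype-by-oxygen interaction, accounting for sex. Smaller hypoxic rises in pressure and ventricular ratio in homozygotes would mean that H194R blunts hypoxic pulmonary hypertension, consistent with partial loss of function, while larger rises would mean the reverse. Blood counts show whether erythropoiesis changes too, and it need not. We can reasonably attribute a clear littermate difference to H194R.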